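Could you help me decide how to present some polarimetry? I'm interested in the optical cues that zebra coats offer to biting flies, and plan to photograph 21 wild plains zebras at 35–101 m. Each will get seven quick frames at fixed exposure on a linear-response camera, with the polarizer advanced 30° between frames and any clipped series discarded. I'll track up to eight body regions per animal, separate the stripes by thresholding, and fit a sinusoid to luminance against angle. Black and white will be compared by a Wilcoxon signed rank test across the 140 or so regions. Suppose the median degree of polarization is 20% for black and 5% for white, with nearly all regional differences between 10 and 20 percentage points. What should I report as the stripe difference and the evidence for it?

The roughly 140 regions come from 21 animals, and regions on one zebra share coat, lighting and viewing geometry. Treating them as independent exaggerates the precision. That would change the conclusion if the difference were marginal or driven by a few animals, but nearly every region shows a difference of 10 to 20 points in the same direction. Almost certainly every animal's median will be positive, and 21 positive differences give an exact two-sided signed rank p of about 0.000001.

The imaging steps also do more than intended. Rotating the polarizer takes time and can shift the image, while the lens and thresholding can mix white light into black stripes. Steady mixing would mostly shrink the contrast, whereas movement or sensor noise could add false modulation to dark stripes. To explain this result, those fluctuations would have to be on the order of 15% of the black signal across nearly all animals. That is unlikely with tracked regions averaged over many pixels, and comparing the 0° and 180° frames offers a direct check. Fixed exposure, linear response and rejection of clipped series protect the fit itself.

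The hair surface contributes polarized reflection from both colours, while white hair adds abundant unpolarized scattered light. A higher degree of polarization in black is therefore physically expected, although it need not mean more polarized light in absolute terms.

The report should state that black stripes are more strongly polarized, with medians of 20% versus 5%, a difference of about 15 percentage points. The formal estimate should be the median of the 21 within-animal paired differences, with a confidence interval and a signed rank test at n = 21, and the regional values can be plotted descriptively. The finding will remain strongly supported, as a description of the coat at the photographed distances and lighting.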